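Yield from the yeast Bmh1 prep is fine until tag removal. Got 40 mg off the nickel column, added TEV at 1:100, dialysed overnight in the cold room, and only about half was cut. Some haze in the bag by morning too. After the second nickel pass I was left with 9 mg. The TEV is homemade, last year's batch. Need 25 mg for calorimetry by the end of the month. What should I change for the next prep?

Use fresh TEV, and more of it, because incomplete cleavage probably explains most of your loss. Bmh1 is a dimer, and one remaining tag holds both subunits on nickel. If half the chains are cut at random, only a quarter of the dimers flow through, which predicts 10 mg against your 9.

Last year's TEV may have lost activity, and 1:100 in the cold leaves little margin. Before the next prep, compare old and fresh enzyme on 50 µg portions of tagged protein at 1:100, 1:50 and 1:20 by mass, running a gel at two hours and overnight. If even fresh enzyme stalls at 1:20, the site is probably obstructed, so add three to five flexible residues between it and Bmh1.

For the prep itself, I would use 1:20 for two hours at room temperature, then overnight in the cold, dialysing against 50 mM Tris pH 8, 200 mM NaCl, 5% glycerol and 0.5 mM TCEP. Confirm at least 95% cleavage before the second nickel pass, and include 20 mM imidazole in the load and wash to limit sticking of cleaved protein.

The haze is probably a smaller loss, and could be TEV or Bmh1. Spin it down and run the pellet beside both proteins, since they are similar in size. Keeping Bmh1 at 1 to 2 mg/mL and desalting before adding TEV should help either way.

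If you still have the second column or its eluate, recover the bound protein and recut it, as there could be 20 mg or more there. Otherwise, grow 1.5 to 2 times as much culture to cover gel filtration and concentration losses. Should time run short, tagged Bmh1 is usually fine for binding measurements by ITC, with one control titration against your cleaved material. Dialyse both partners in the same buffer beforehand.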